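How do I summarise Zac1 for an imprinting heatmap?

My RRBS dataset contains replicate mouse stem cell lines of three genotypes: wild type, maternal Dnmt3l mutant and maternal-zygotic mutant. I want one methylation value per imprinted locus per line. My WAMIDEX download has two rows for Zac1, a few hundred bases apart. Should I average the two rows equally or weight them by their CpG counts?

Two rows so close together at one locus may be pieces of a single differentially methylated region. RRBS coverage is patchy enough that almost all the signal could lie between them, in which case either weighting would miss it.

Test CpGs genome-wide before subsetting, then display every covered site across both rows, the gap and 1–2 kb outside. Judge the pattern using your maternal-only mutants, because zygotic DNMT3L loss moderately lowers methylation at many nonimprinted sites.

If the gap is around 50% in wild type and severely depleted in those mutants, make the rows one interval. Carry the outer edges through any adjoining run that behaves likewise across replicates, and no further. Inspect your other loci too, although most will probably stand.

For the heatmap, use the same final interval in every line and take the mean methylation percentage of all CpGs with at least 20 reads in every sample, including nonsignificant ones. Supply original and revised values with CpG counts, and check that wild type stays near half. Such revisions have been examined at few loci and can overstate loss, so confirm important ones with allele-specific data.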